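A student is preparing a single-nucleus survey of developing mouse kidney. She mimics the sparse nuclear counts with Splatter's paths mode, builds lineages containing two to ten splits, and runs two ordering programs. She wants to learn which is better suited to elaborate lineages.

1. What is the usual analysis, and why can it mislead?

People plot accuracy against splits and blame declines on the software. However, Splatter's non-adjacent segments increasingly run close together, which harms programs unequally.

2. How can she detect this?

She can count what fraction of nearest-neighbour links join branches sharing no split, before and after embedding. This check is unvalidated, so she should also view cells coloured by true branch.

3. Which comparison answers her question?

She should use only lineage sizes where such links are scarce, then confirm the ranking with another simulator, screened identically.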